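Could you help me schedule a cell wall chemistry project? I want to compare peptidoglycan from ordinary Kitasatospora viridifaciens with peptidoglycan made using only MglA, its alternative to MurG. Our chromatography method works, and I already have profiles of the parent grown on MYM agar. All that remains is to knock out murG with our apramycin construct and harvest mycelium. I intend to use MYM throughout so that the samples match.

Match the medium at harvest, but make the mutant on high-sucrose L-phase medium (LPMA). Selection on MYM can yield no murG deletions, even though an established mutant grows normally there, leaving you with nothing to analyze.

For the first two weeks, select exconjugants at 30°C on LPMA, the soft agar containing 20% sucrose, magnesium and horse serum. Add apramycin at 50 µg/mL and nalidixic acid roughly 20 hours after plating. If mating is poor, mate on standard agar and transfer the cells for selection.

Next, screen for apramycin-resistant colonies that have lost the backbone marker. Keep this stage on LPMA too, because it is when murG disappears. Require a sensitive PCR showing no intact gene, as these cells carry several chromosomes and leftover MurG would spoil your interpretation.

Then shift several independent mutants to MYM without delay, since long osmotic stress can favor wall-free variants. Confirm hyphal growth and harvest alongside the parent.

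Support for this route is qualitative, and suppressor mutations remain possible, so check that independent mutants give matching profiles.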